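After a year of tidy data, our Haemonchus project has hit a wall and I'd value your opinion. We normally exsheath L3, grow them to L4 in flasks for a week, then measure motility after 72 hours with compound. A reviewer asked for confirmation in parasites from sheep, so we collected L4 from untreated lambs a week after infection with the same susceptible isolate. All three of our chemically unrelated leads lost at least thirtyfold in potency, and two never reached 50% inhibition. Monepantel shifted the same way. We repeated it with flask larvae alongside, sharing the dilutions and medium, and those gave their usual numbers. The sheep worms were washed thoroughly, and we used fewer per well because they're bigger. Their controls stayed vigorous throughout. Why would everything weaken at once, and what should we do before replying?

My best bet is a real difference between the worms. Cultured larvae can move well and give tidy curves while being stunted and frail, so they may overstate potency. In heartworm the gap can reach a hundredfold or more, though you'll need to confirm this explanation for Haemonchus. Host-grown larvae may also take up less drug, or clear it faster. Monepantel shifting too argues for something general rather than a problem with your leads, and your parallel run clears the dilutions and medium.

First, though, rule out drug depletion. Fewer worms can still mean much more tissue per well, which soaks up lipophilic compounds. Run sheep L4 at your current loading and at a fifth to a tenth of it, ideally by raising the volume. Measure compound left in the medium by LC-MS, with worm-free wells alongside, or transfer the spent medium onto flask larvae. If potency returns, match biomass per volume and renew the drug daily.

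If it doesn't, stage both populations, comparing length and moulting, and measure compound inside the worms. Low levels point to uptake, efflux or metabolism, while similar levels suggest greater tolerance. Take doses to 300 to 1,000 times the flask IC50 where they stay dissolved, with matched solvent controls. If inhibition stays below 50%, report the IC50 as above the highest usable dose. Extend the exposure and add a washout and an ATP readout, since vigorous worms can keep moving despite serious damage.

Then give the reviewer both datasets and narrow your potency claim to cultured L4. Monepantel works in sheep, so this assay doesn't prove your leads will fail there. A small efficacy study with drug levels would settle that.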